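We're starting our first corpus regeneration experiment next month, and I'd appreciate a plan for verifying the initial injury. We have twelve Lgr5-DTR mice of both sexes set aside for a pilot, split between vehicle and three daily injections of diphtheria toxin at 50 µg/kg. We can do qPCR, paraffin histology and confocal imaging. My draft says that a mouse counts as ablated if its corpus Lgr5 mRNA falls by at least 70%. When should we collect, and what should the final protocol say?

A quick verdict from that rule could label your best ablations as failures. Lgr5 may stay at vehicle levels even when chief cells are almost gone. Their removal increases stromal R-spondin 3, which is thought to induce Lgr5 in surviving gland and isthmus cells. Relaxing your threshold won't help, since there may be no drop at all, and in situ hybridization also detects the induced transcripts. Base the decision on chief cell counts instead.

1. Collect about 24 hours after the third injection. Chief cell markers start to reappear by day three, and recovery can finish within a week. Fix matched corpus regions and save tissue for RNA.
2. Make immunofluorescence for gastric intrinsic factor (GIF) your deciding assay. This is the change that matters most. Include GSII lectin and Ki67 in the panel.
3. Count GIF+ cells in glands sectioned vertically from pit to base. Log cells carrying both GIF and GSII separately, as they may be transitional or regenerating.
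4. Express each animal's depletion as 1 − (GIF+ cells per gland ÷ mean GIF+ cells per gland in vehicle mice).
5. Accept animals with near-total loss of basal GIF+ cells, as long as the vehicle mice retain them. There is no validated pass mark, so begin around 80–90% and settle on one using the pilot.
6. Verify on histology that chief cells are physically absent, since losing a marker doesn't prove death. Neighboring survivors should show more Ki67.
7. Use qPCR as support, expecting lower Gif and higher Rspo3. Flat Lgr5 fits with success when these other findings are present, whereas preserved GIF+ bases point to failure.

The Lgr5 behavior has a narrow evidence base, and results from other groups are mixed. Measure it beside GIF in your pilot, and repeat that comparison over several time points if you change the schedule, injury or genotype.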